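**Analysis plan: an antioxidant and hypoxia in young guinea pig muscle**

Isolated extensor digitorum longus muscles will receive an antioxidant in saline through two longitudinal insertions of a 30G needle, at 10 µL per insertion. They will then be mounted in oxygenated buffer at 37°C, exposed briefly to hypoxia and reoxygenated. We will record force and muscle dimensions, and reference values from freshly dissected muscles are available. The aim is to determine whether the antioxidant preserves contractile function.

**Expected baseline.** We will plan for vehicle muscles to produce 0.7 times the reference maximal force. An allowance based on needle area would be much too small, since the insertions alone take roughly 30% from a rat EDL. Support for that figure is limited and comes from another species, so our pilot ratio will replace it.

**Controls.** The pilot will include untreated, needle-only and vehicle muscles with matched handling times. Insertion number, length and direction will be constant. Damage will be assessed at 150 Hz because low-frequency responses can appear normal. We expect needle-only and vehicle values to be close. A clearly lower vehicle value will prompt a review of the solution and volume. If both are too weak, we will first try fewer or shorter insertions.

**Primary outcome.** Each muscle's force after reoxygenation will be divided by its own baseline, recorded after injection. We will compare this fraction between antioxidant and vehicle groups.

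**Secondary outcome.** We will report absolute specific force for all groups, since better retention can still leave treated muscles weaker than uninjected ones.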